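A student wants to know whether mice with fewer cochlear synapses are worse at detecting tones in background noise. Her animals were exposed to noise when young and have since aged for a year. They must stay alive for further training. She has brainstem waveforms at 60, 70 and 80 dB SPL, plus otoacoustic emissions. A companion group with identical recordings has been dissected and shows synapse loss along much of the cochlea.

**1. Which measurement should supply the synapse estimates for her behavioral analysis?**

She should start with wave 1 amplitude at 60 dB SPL, provided it is measurable in her worst ears. Using the companion group, she fits count = b0 + b1 × amplitude at corresponding frequencies, then applies that equation to the trained mice.

**2. Wouldn't the loudest tone be safer, given that outer hair cells also deteriorate?**

That reasoning is tempting, but for broad loss, using 80 adds roughly half a synapse per inner hair cell to an error of about two. Growth slopes offer no gain over 60 either. Poorer estimates could blur the relationship with behavior that she hopes to detect.

**3. What must she check before interpreting that relationship?**

Because the evidence for 60 is narrow, she should compare levels in her companion group by repeated ten-fold cross-validation, grouped by mouse, with selection confined to training folds. Her model should outperform intercept-only and emissions-only predictions. Even then, hair cell damage accompanies synapse loss, so a behavioral correlation would not establish synapses as the cause.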